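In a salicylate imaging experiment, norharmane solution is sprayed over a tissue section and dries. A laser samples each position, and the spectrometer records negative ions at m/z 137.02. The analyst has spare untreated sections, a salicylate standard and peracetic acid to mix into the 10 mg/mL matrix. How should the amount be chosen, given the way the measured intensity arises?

Sample tightly around 5 mM, using 0, 2, 3.5, 5 and 7 mM. The reason follows from how ions are produced.

Write intensity approximately as I(c) = A × Y(c), where A is the salicylate amount and Y is its yield at additive concentration c. Equal droplets dried on matching tissue fix A, so mean I(c) / mean I(0) isolates the change in yield. Dividing by a deuterated standard instead would cancel Y.

Yield tracks the crystal layer. Near 5 mM, crystals are fine and uniform, and yield rises. With excess additive they coarsen. The gain is around one at 1 mM and already below one at 10 mM, so the whole benefit lies between neighbors in a tenfold series. Even fourfold steps can straddle it.

Since the surface affects crystallization, inspect the crystals microscopically on tissue. Select an even coating with a gain beyond triplicate scatter, favoring less additive in a tie. The window's width is not established, so measure it for your own spray conditions.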